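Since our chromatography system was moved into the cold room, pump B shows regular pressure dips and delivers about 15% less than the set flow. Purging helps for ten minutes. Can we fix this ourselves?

Yes, very probably. Since purging helps briefly, the likeliest cause is air collecting in one head of pump B. Cold buffer holds more dissolved gas, which can come out in the warmer pump head, and moving and chilling the system can loosen inlet fittings enough to draw air without dripping.

Let the buffer reach cold-room temperature, then vacuum degas it for 10 to 15 minutes while keeping it cold. Stand the bottle above the pump and reseat every fitting between the two. With the column disconnected, draw 20 to 30 mL through each head's purge valve, then run a pump wash. A continuing stream of bubbles on gentle suction suggests a leaking connection. If the syringe is hard to pull, try briefly without the inlet filter and replace it if that helps, since cold, viscous buffer can starve the pump through a partly blocked filter.

If the dips return, suspect a sticking check valve or a stubborn bubble inside one. Flush with water to remove salt, then with methanol or ethanol as the manual allows, then with water again. Failing that, remove B's check valves, noting their positions and orientation, and sonicate them in alcohol for a few minutes. Lower the bottles first so they don't siphon. Swapping the valves with pump A's is a decisive test: if the fault moves with them, replace them.

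The remaining candidate is a worn piston seal that leaks in the cold. Look for liquid or salt behind the head, or a rising level in the piston rinse bottle. Seals are usually user-replaceable with the manufacturer's kit, but call service if the piston is scratched or new valves and seals don't help.

To confirm the repair, run 100% B against some backpressure for half an hour, then weigh five minutes' output. With water, it should be within about 2% of the expected amount. A higher but steady pressure is normal in the cold. Recheck any recent elution positions, as those gradients contained less B than programmed.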